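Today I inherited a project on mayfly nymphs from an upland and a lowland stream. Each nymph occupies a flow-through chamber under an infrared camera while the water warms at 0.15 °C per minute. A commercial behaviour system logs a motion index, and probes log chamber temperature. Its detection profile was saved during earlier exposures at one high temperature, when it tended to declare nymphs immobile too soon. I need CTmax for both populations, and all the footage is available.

The usual approach is to subtract the saved noise threshold and take the last nonzero reading, but this lets a single false signal set the result. Early calls at constant temperature do not make the ramp values conservative. Warming water can release bubbles, and debris keeps moving after a nymph stops. Such detections probably outweigh missed twitches, so I suspect overestimation. Twenty minutes of delay would add 3 °C. The evidence is thin and does not cover this instrument, so I will check the direction myself.

1. I will record dead nymphs through the entire ramp with the pump running, to see whether noise climbs with temperature. Their maximum 15-second total will replace the saved threshold.
2. I will sum live activity into matching bins, subtract that threshold, and turn negative values into zeros.
3. I will plot each trace against probe temperature, expecting a peak and then a collapse. Endpoints well beyond the collapse need a look at the footage. So do tightly clustered endpoints, which could mark a shared disturbance or the end of recording.
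4. I will score a subset from each stream by eye, calculate automated minus manual CTmax, and test the method effect and its interaction with population. This is the decisive step, and it must use ramp footage. Any constant-temperature data I report need their own comparison.
5. I will also score the last crossing of the chamber's midline, using the body centre for both software and observer, and report how many nymphs never cross.
6. I will compare total distance moved, tracked from the footage, since it may reveal differences that last movement misses.

If anyone needs numbers sooner, I will label them as relative and more likely high than low. The ranking of the streams may hold, but I have no fixed correction to apply.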